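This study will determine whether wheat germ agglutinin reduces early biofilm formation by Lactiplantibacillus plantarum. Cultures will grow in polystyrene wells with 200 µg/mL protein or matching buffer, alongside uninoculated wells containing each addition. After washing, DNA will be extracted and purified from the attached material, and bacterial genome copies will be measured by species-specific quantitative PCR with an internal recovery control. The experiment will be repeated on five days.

The analysis will follow the usual comparison of treated and control wells. Protein backgrounds need special handling when biofilm is measured with crystal violet, because protein can retain more dye in sterile wells than in cultures, and subtracting that signal can mimic inhibition. This study measures bacterial DNA, so dye retained on the plastic plays no part.

We will convert readings to genome copies using the standard curve, average replicate wells and compare log copy numbers, paired by day. We will report the fold change and its confidence interval. Uninoculated wells will serve as contamination checks.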